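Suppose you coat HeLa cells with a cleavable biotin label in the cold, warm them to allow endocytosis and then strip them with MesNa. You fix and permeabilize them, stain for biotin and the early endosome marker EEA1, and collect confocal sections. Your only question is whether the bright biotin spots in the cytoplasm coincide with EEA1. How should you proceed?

The standard practice is to strip and regard whatever remains as internal, and its weakness is that a little biotin stays uncleaved on the outside. When you pool a whole cell's label, on beads or in a cytometer, that remainder is added to uptake. For a protein that barely enters, it can be half the signal. Such experiments require subtracting a stripped, never-warmed control, and sometimes blocking the remainder with free streptavidin.

But look at today's question. We are asking where the internal spots are, and we claim no amount of uptake. The microscope already distinguishes those spots from the cell's edge, and a surface residual of a couple of percent is barely visible in confocal sections.

Stripping does vary from one laboratory to another, so glance at a stripped coverslip that stayed cold to see that yours worked. Just don't cite its dark outline later as proof that a pull-down would be clean.

For this experiment, then, strip as usual, add no blocking step, and score the overlap with EEA1.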